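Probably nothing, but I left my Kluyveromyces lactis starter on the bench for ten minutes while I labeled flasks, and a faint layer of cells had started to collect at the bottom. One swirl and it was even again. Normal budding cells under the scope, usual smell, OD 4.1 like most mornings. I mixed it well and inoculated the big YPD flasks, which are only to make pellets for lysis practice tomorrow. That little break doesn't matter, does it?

No, it doesn't matter at all. Yeast cells are dense enough to start settling within minutes once the shaking stops, and a faint layer that disappears with one swirl is just what a healthy K. lactis culture does. Ten minutes at room temperature won't affect how the big flasks grow, and because you mixed before inoculating, they got the cells you intended.

Leave them shaking and harvest tomorrow as planned. About five minutes at 3,000 × g will pellet them, followed by one wash in cold water or lysis buffer. If you weigh the tubes empty first, you can match the buffer volume to the wet pellet weight, and a few equal pellets in the freezer will give you spares for another round of practice.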